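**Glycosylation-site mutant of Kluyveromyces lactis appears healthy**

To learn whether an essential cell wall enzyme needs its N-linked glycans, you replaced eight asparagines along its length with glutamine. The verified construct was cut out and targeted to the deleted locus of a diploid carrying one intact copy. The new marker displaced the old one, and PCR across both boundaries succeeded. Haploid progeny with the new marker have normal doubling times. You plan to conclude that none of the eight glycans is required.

**What may be wrong:** Some asparagine codons may be back. An incoming allele can pick up sequence from the intact homolog while its marker integrates as intended, whatever modification the sites encode. Boundary PCR misses this, and even one retained glycan might support growth. How often this happens in K. lactis is uncertain, so examine your isolates.

**What to do:** Prepare genomic DNA from haploids representing several separate integration events, and sequence the gene from end to end. Score all eight positions, taking special care far from the marker and near the fragment's ends. Double peaks suggest a second, normal copy. Check that tetrads give four survivors with 2:2 marker segregation. If marked spores are missing, read the integrated allele in their parent.

If asparagines keep returning, supply the full mutant with its native promoter on a K. lactis centromeric vector. Isolate deletion haploids carrying it, sequence again, and measure growth beside a wild-type version of that plasmid.

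Draw conclusions only about confirmed glutamines. A returning asparagine does not by itself identify an essential glycan.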